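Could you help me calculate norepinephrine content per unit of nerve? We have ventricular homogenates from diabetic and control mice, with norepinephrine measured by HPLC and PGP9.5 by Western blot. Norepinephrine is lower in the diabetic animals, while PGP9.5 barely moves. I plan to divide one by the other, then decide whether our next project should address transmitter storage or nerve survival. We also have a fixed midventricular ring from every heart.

Your denominator comes from homogenized ventricle, where PGP9.5 (UCHL1) is mainly a muscle protein. Expect cardiomyocytes to contribute about three quarters in healthy mice, and to make more after infarction. Nerves could disappear with little effect on the band, and your ratio would wrongly suggest a storage defect. The share is uncertain, particularly in diabetes, and checking it requires denervated or cell-specific knockout hearts.

1. Section the rings at matched positions and orientations, and co-label PGP9.5, troponin T and tyrosine hydroxylase.
2. Threshold against myocytes in both groups, retaining only fiber-shaped signal outside them. Inspect the masks, because any included muscle brings the error back.
3. Compute fiber area over myocardial area, average by mouse, and normalize to controls. Record myocyte size, which also affects density.
4. Compare relative norepinephrine per tissue mass with relative sympathetic fiber density. Cross-check the two nerve markers, since tyrosine hydroxylase can fade in surviving fibers.

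If fibers and transmitter fall together, pursue nerve survival. If fibers persist, investigate transmitter synthesis and handling.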